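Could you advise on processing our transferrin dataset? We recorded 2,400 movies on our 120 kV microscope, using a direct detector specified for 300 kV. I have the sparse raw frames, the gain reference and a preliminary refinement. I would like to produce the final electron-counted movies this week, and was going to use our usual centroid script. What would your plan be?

A quick centroid pass would misplace many electrons that light up five or more pixels, perhaps a quarter of your events. Weak peripheral charge, probably backscatter, skews their centroids. Choosing their brightest pixel is clearly better, and retaining their footprint is best, because it softens the noise from uncertain positions.

First, apply the gain reference, threshold, and collect touching pixels into events.

Next, use your preliminary particles and alignments to build one map per event size, with matched counts. Call events large from the size where half-map Fourier shell correlation (FSC) falls away. Five is only a starting value, drawn from a single detector model.

Then write the movies. Give small events their sub-pixel centroids, and give each pixel of a large, N-pixel event 1/N of a count.

Compare SNR = 2FSC/(1 − FSC) against your usual script, using all events and unchanged alignments. Resolution may barely move at this stage.

Finally, start afresh from motion correction. A small protein like transferrin may gain mostly through better alignment and more usable particles.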